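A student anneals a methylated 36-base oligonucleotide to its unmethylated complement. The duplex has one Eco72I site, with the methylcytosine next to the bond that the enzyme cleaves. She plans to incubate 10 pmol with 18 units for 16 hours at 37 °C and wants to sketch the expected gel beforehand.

**Should she draw only an intact band?**

No. She should expect very roughly half to be cut. Neither the neighboring methyl group nor a modest calculated enzyme excess ensures strong protection.

**Would methylating the other strand instead prevent cutting?**

No. Either hemimethylated form is partly cut. Nearly complete resistance requires both methyl groups, whereas unmethylated DNA is completely cut.

**How can she firm up her prediction?**

One half is a rough estimate from limited evidence. She should digest unmethylated, top-methylated, bottom-methylated and fully methylated versions side by side and measure each cut fraction.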